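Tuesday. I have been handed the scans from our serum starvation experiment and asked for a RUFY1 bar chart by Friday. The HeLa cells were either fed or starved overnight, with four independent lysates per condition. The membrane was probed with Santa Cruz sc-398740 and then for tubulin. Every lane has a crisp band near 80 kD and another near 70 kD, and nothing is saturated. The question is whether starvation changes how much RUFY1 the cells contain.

My first thought is to box the pair, since Rabip4′ runs at about 80 kD and Rabip4 at about 70 kD. But size alone doesn't identify a band, and the catalog number matters here. With sc-398740 in HeLa, the lower band survives RUFY1 knockdown, so I should treat it as non-specific. If it stayed constant and supplied half my control signal, a real halving would look like a drop of only a quarter.

So I'll box just the 80 kD band, keeping my background box clear of the lower one too. I'll calculate area × (band mean − background mean) on the bright-on-dark image, divide by the tubulin signal, and divide again by the average ratio of the fed lanes. The axis will read "long-isoform RUFY1," because I can't claim a total.

The evidence for dropping that band comes from a single study, and a little Rabip4 could be hiding under it. I'll ask for lysate from a knockdown targeting both isoforms and check that the signal in my box falls sharply with our lot.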